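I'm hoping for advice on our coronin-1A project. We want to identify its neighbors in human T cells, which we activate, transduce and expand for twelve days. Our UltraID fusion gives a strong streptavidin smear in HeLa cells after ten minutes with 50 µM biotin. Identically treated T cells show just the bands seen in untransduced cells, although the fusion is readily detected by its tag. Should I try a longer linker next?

Keep your linker for now. The HeLa smear shows that the enzyme works, and the tag shows that T cells make it. The likeliest fault is carrying the HeLa pulse over to primary cells, which can need around ten times the biotin for ten to a hundred times as long.

Take your next batch, still in complete medium, and add aqueous biotin to 500 µM for 16 hours at 37°C. Do not starve them of biotin beforehand, since that may trigger inflammatory responses. Alongside, set up 500 µM for 2 hours and 50 µM for both durations. It is not settled how much dose matters relative to time, and these wells will tell you for coronin-1A.

Treat untransduced and UltraID-GFP cells likewise, including wells that receive no supplement. After thorough washing, look for a biotin-dependent pattern peculiar to your bait. Go forward with the least exposure that produces it, provided survival, CD69 and cytokine secretion hold steady.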